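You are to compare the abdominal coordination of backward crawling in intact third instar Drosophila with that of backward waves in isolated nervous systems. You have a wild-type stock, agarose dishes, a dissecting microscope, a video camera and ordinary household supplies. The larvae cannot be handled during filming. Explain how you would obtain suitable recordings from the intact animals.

Model answer: The task requires repeated cycles of something the subject rarely does. Phase is a delay expressed as a fraction of a period, so episodes that stop before the period is established give poor estimates, and a fleeting stimulus cannot be relied on to prolong them.

Spontaneous reversals seldom last beyond two waves. Prodding during filming is excluded, and a wild-type stock offers no optogenetic control. Passive recording would leave the intact side of the comparison nearly empty.

I would tie a single filament of dental floss around the thorax and leave it in place. It is an empirical finding, without a known mechanism, that this induces bouts of 3–10 backward waves.

After piloting the tightness, I would loop a rinsed, blotted larva ahead of its first abdominal denticle band, indent the body without cutting it, and trim the ends. I would place it on thin 0.8% agarose, invert the dish, wait 30 seconds, and record for 1–2 minutes at 30 frames per second. From straight bouts of three or more waves, I would expect A1–A7 phases not detectably different from those of the isolated preparation.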